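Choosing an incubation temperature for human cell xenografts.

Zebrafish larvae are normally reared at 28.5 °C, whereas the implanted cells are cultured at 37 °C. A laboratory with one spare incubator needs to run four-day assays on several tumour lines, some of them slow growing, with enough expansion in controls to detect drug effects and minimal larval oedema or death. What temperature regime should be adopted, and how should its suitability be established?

Adopt 34 °C for all lines as the starting regime. Most human tumour cells still divide at this temperature, and larvae generally tolerate it for four days. Rear embryos at 28.5 °C until injection at two days, allow about an hour of recovery, then transfer them.

Establish suitability by testing 34 and 35 °C in successive runs, with 20 to 30 larvae per line, plus uninjected and sham-injected groups. Keep siblings at 28.5 °C to reveal poor clutches. Reasonable acceptance criteria are about 90% sham survival, under 10% oedema, and reproducible graft expansion from day one to the endpoint. Include a known active drug, since heat can increase toxicity. Measure cell number or a stable fluorescent protein, because membrane dyes do not track growth.

Before blaming temperature for poor expansion, check site and timing, whose effects vary between labs and lines. Cells that stall in the yolk may grow in the perivitelline space, so pilot both. Image daily, and score earlier if controls grow and then shrink.

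Choose the lowest temperature that passes, then confirm it with another clutch. Slow lines may justify separate runs at 35 to 36 °C if the larvae cope, while 33 °C suits vigorous lines in sensitive fish. If a line barely expands in flasks at the chosen temperature, use EdU or cleaved caspase-3 as the readout instead of adding heat.

Log the temperature in a dish of water, humidify the incubator and change to prewarmed medium daily. The assay ends at six days post-fertilisation, which requires animal authorisation in many jurisdictions.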